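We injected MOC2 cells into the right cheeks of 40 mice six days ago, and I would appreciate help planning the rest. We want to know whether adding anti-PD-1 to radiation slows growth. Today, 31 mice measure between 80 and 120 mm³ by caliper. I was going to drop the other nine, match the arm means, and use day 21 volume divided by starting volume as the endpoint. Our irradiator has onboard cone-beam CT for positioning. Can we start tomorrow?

Use that CT before choosing a start date. Early tumors sit inside cheek muscle, which calipers measure too, so some of your 31 mice may have almost no tumor. Matched means could conceal unequal arms, even with blinded duplicate readings. Calipers also tend to read high below roughly 200 mm³ and low above it, which would severely flatten your endpoint.

1. Scan all 40 mice without contrast at 0.2 mm voxels. If five fit in each scan, expect it to take about as long as calipers.
2. Segment automatically, since tumor resembles neighboring tissue and hand contours vary. Threshold teeth and bone for landmarks, straighten the head, and register it to its mirror image. Subtract the healthy side, filter the excess-thickness map, and sum the volume, correcting for voxel sizes altered by warping. This requires tumors confined to one side.
3. Inspect the overlays, then reposition and rescan several mice to estimate error. Measure tumor-free cheeks blind with both methods to find their detection floors.
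4. Choose a new entry size above the imaging floor. Reaching 100 mm³ on CT may take considerably longer.
5. Rank eligible mice by imaged volume and randomize within consecutive blocks.
6. Keep scanning through the endpoint. Divide only one imaged volume by another, and only when the baseline is well above rescan error.
7. If you continue using calipers, plot their difference from CT against size throughout, because one session's agreement may not last.

If scanner time falls through, randomize on a fixed day after implantation without excluding mice for small readings. Compare later absolute volumes or time to a large threshold within your humane limits. Hide treatment and earlier values from the measurer, since expectations can mask shrinkage.

That fallback rests on reasoning, and the evidence for CT is narrow and supports repeatability rather than absolute accuracy. Your own checks in steps 3 and 7 therefore matter.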